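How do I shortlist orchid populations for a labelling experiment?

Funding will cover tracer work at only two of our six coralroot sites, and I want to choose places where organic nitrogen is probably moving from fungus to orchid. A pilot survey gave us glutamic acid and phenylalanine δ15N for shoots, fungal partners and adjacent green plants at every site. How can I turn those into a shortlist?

Best answer: Keep sites that pass two screens. First, orchid minus mean adjacent autotroph must be clearly positive for each amino acid. Second, orchid minus fungus must be greater for phenylalanine than for glutamic acid. Choose among those on practical grounds, since greater enrichment needn't mean greater dependence.

Screening by trophic position could discard your best candidates. Phenylalanine can gain about 10–20‰ between fungus and orchid, with glutamic acid almost static, which drags the score down to autotroph levels. Supporting data are sparse, so cross-check bulk isotopes before spending the money.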